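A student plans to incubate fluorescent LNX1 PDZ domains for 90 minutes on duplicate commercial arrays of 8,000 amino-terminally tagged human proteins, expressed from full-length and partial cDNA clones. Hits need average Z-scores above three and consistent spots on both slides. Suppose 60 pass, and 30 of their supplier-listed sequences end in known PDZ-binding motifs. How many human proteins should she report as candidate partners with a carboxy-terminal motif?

PDZ domains usually recognise the last few residues of a protein together with its free terminal carboxylate. An amino-terminal tag leaves that end available, but the end displayed on the array is whatever the clone encodes. A clone truncated at its 3′ end can terminate at a normally internal residue, or in residues supplied by the vector.

Could such ends account for a meaningful share of the hits? They could, because PDZ motifs are short and permissive, so arbitrary ends often match them, and the screen selects precisely for ends that bind. An artificial terminus can bind strongly and will do so on both slides, so neither the Z-score nor the duplicate removes it. The supplier's listing does not establish that the natural protein ends the same way.

She therefore cannot yet report 30 human proteins. She has 30 binding array products with a listed terminal motif. She should compare the end of each expressed clone with the annotated carboxy termini of that gene's natural isoforms, keep those that match, and merge any clones representing the same protein. Partial clones missing only amino-terminal sequence can stay, whereas those with artificial ends are informative only about the domains' binding preferences.

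The number to report is the count of distinct proteins surviving that check. It is at most 30, may be appreciably lower, and cannot be obtained from the array scores alone.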